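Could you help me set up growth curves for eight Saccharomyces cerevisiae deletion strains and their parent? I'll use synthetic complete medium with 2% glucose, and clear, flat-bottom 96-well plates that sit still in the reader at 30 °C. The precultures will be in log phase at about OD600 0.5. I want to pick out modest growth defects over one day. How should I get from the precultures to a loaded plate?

The dilution is the step to think about, because your cells will multiply wherever they come to rest, and only a portion of that surface gets measured. Whenever a detector samples a small area of something patchy, position becomes part of the measurement. Two specimens holding equal amounts can then give unequal signals.

In your plate the sampled area is the spot of floor under the beam. Dilute heavily, and each founder builds its own microcolony, so the curve reflects how the colonies happen to be arranged. A modest defect could vanish in that scatter, or a healthy strain could look slow. This happens even with a thousand cells per well, for which the calculated sampling error is only 3%.

So inoculate heavily enough to get an unbroken lawn, which usually means a final OD600 near 0.01. Measure each preculture in a standard spectrophotometer. At 0.5, add 100 µL to 4.9 mL of medium, mix, and dispense 200 µL per well. Don't reduce the volume, as cells then mound at the center and edges. Keep shaking disabled and read every 15–30 minutes.

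That density is a starting point from one laboratory's experience, so first run the parent at 0.003, 0.01 and 0.03, in four or more wells apiece. Inspect the floors the next day, and load your strains at the lowest density for which the lawn is even and the curves coincide.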